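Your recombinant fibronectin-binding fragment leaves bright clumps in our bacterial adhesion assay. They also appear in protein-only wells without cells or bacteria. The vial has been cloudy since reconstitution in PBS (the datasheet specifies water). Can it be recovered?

Possibly in part, but a fresh vial reconstituted in water is the reliable fix. The cloudiness and the clumps in protein-only wells indicate aggregated protein, most likely from reconstitution in PBS. Lyophilised proteins often already contain buffer salts, so PBS can leave them at the wrong salt concentration or pH to dissolve. Please don't rely on the affected runs, since aggregates can trap bacteria or dye and the soluble dose is unknown.

To attempt recovery, mix the vial gently, take a small portion and dilute it two to fivefold in sterile water. Leave it for 30 to 60 minutes at room temperature with occasional gentle mixing. Avoid vortexing, heating and sonication, which can worsen aggregation. Spin at about 15,000 × g for ten minutes, then measure the protein in the supernatant, as a clear solution may simply have lost most of it. A BCA assay is preferable if the fragment has few aromatic residues, while a gel is better if the formulation includes carrier protein.

If most of the protein is soluble, treat the remainder the same way and dose by the measured concentration. Confirm that it still binds fibronectin, ideally by ELISA against an unaffected vial. If little remains or the cloudiness returns, replace it, because refolding from denaturant is rarely worth the effort for one vial.

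With a new vial, spin the powder down before opening, add water to the datasheet concentration and allow 15 to 30 minutes for it to dissolve. Only then dilute it into assay buffer, and store the rest in single-use aliquots as directed.

Before using more cells, incubate a protein-only well and a buffer-only well under your full assay conditions, including any stain. If a clear stock forms clumps only at that stage, try a lower concentration and test the medium and stain separately. If a fresh vial is cloudy even in water, send us the lot number and a photograph, as that could indicate a product problem.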